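At several hundred micromolar, albumin can make cells displaying a binding protein glow more brightly with labelled target, while non-binders stay dark. Crowding is one possible cause. The gain resembles tighter binding, which shows how a bulk ingredient's influence can be credited to the specimen.

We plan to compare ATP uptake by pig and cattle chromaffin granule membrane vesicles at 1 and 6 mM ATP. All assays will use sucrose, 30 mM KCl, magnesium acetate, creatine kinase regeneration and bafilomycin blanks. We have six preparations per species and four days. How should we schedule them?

One ingredient is again plentiful enough for minor interactions to matter, and the design never tests it. Chloride takes albumin's place, and a difference in chloride sensitivity could pass for a species difference in transport capacity. Blanks would not reveal this.

Here the likely error is downward. In bovine vesicles, the chloride optimum rises from about 5 mM at 1 mM ATP to perhaps 10 to 20 mM at 6 mM. The reason is unknown, and loss of potential does not explain the fall beyond the peak. Pig vesicles may behave similarly, but need checking.

1. Reserve day one for titrating chloride from 0 to 100 mM, for each species at both ATP concentrations.
2. Balance salts with acetate. Avoid sulfate, phosphate and phosphoenolpyruvate, which inhibit bovine uptake.
3. On each remaining day, assay two preparations per species at the optimum found for that species and ATP concentration.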